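Anyone mixing plasmids in one tube would expect them to be expressed together. From my reading, that often fails with three or more, for reasons nobody has identified. Cells chosen by a single marker include many incomplete ones, so the output per fully expressing cell is underestimated.

I also read about tracing in young mouse cortex. Small injections into descending tracts leave the first-born neurons unmarked, and calling every unmarked neuron forebrain-projecting misorders the classes in time. The common thread is logical: a method's reach was taken on trust.

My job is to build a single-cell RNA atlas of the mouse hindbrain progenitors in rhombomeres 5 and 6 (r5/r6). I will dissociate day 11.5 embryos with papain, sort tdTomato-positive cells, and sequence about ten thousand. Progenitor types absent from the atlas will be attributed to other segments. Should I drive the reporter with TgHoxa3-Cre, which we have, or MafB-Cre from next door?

Here too, one signal is supposed to guarantee a complete set, and absence will be read as identity. Cells outside the driver's reach would go into the sorter's waste, and any type peculiar to them would be misassigned like the first-born neurons. Dissociation would also erase the positions that could alert me.

TgHoxa3-Cre marks r5 and rostral r6 only, whereas MafB-Cre extends through caudal r6, so I'll borrow MafB-Cre. I can't yet say whether the missing strip holds distinct progenitor types. Before sorting, I'll section matched embryos from both lines and from Egr2-Cre, which marks r3 and r5, and confirm the caudal edges with our reporter. I'll remove microglia from the analysis, since they can express MafB. A small TgHoxa3-Cre library should then show which clusters, if any, are candidates for caudal r6.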